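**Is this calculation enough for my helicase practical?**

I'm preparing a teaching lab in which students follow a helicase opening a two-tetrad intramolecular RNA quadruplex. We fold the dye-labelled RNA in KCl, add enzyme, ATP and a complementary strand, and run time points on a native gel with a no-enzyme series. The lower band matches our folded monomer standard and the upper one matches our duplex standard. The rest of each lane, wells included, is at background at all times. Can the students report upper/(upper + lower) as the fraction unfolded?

Yes, that ratio is right for your gels.

It goes wrong when some of the RNA anneals into an intermolecular quadruplex, which typically runs above the duplex. A helicase can take that form apart and produce plenty of duplex while leaving the monomer folded. You would then need to divide every band by the whole-lane signal and read intramolecular unfolding from the decline of the monomer fraction.

You say that everything outside your two bands is at background, including the wells and the earliest samples. There is therefore no second pool feeding the product, and your denominator already is the whole lane. Whatever share the duplex gains, the monomer has lost.

Have the students subtract local background, calculate upper/(upper + lower) for each lane, and plot it against time. They should put the no-enzyme series on the same axes, since the complementary strand can capture some RNA unaided. An exponential fit will give an apparent rate. If you switch RNAs next year, look over the full lanes again, because intermolecular assembly depends on sequence.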